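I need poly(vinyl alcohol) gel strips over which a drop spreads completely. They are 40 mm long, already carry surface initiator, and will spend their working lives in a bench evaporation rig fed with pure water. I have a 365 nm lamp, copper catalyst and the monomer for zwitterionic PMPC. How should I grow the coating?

Complete wetting invites maximal growth, and maximal settings often overshoot the useful one. Yeast engineered to destroy a protein on command can clear it less thoroughly when given too much of the triggering receptor, possibly because the surplus keeps the partners apart.

With PMPC, micrometre brushes can provoke heavy fibrosis, probably by being rough, so implants call for about ten units, set by sacrificial initiator. But fibrosis needs a living host to lay down collagen, and your strips meet only water.

Go ahead and grow a thick layer. Immerse the strips in aqueous monomer and catalyst without free initiator, sparge with argon for at least 30 minutes, and irradiate for 20 hours. Wash thoroughly, and accept the strips when a drop spreads flat.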